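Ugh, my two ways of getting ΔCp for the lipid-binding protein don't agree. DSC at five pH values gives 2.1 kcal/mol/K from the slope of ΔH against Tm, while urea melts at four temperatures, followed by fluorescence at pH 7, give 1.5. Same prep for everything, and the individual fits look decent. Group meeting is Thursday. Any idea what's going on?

I'd suspect the urea value. It depends on the curvature through just four points, so errors of 0.1 to 0.2 kcal/mol in ΔG could explain the gap.

Before Thursday, refit those points together with the DSC Tm and ΔH nearest pH 7, fixing ΔCp at 2.1. If they fit within error, there is no real disagreement.

If they don't, fluorescence may be missing an intermediate, so check that a CD urea melt overlays. If only a cold point sits high, refit without it and add temperatures to check for a plateau in apparent ΔG, which would bias ΔCp low. Copurified lipid could also affect the methods differently, which calls for delipidating and repeating. Finally, buffer ionization heats can bias the DSC slope, so correct for those, especially if you mixed buffer types.

Provided the DSC scans were reversible, present 2.1 as your working value, with error bars on both.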